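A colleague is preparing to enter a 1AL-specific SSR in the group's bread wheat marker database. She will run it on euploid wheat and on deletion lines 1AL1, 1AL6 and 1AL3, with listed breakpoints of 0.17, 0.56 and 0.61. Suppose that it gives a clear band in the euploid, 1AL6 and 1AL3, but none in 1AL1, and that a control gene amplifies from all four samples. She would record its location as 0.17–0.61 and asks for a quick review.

The proposed entry is correct. A reviewer might pause at the band in 1AL6, since that stock carries some markers from the 0.61–1.00 bin in spite of its listed breakpoint. That causes errors when a 1AL6 band is the evidence for calling a marker proximal.

Here, both ends of the interval come from other lines. The blank in 1AL1 puts the marker beyond 0.17, and the control gene shows that this DNA can be amplified. The band in 1AL3 puts it on the centromere side of 0.61. These two results also fit the expected order, with the larger deletion losing a marker that the smaller one keeps.

If the 1AL6 lane were covered up, the assignment would be exactly the same. The unresolved reason for that line's behaviour therefore has no bearing on the entry, and she rightly makes no attempt to narrow the interval to 0.17–0.56. No further PCR is called for. She should record the marker in bin 0.17–0.61 as planned.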